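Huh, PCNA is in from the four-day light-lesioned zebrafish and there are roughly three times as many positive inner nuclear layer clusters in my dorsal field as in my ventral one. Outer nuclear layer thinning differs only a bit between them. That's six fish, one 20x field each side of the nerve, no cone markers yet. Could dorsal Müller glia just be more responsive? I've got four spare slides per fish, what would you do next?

Possibly, but my first bet is that your dorsal field lost more photoreceptors. The zebrafish optic nerve sits in the ventral half, so a field just dorsal to it can land in the central band of heaviest light damage, while one ventral to it samples largely spared retina. You may really be comparing central with ventral. Outer nuclear layer thickness can hide the difference. It mostly reflects rods, so it can miss substantial cone loss, and at four days it may include dying cells and arriving progenitors.

Before using any slides, tile your existing sections from margin to margin. Trace the retinal arc, divide dorsal from ventral at half its length, and mark where the nerve and your fields fall. Count clusters and photoreceptor nuclei in 200 µm bins from that midpoint, excluding the marginal zone, since one field can easily straddle a lesion edge. Then use the spares like this, with unlesioned sections alongside:

1. Stain for zpr-1 and PCNA to see whether clusters track double cone loss. Check that zpr-1 survives your antigen retrieval on a practice section.
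2. Stain for UV opsin and a rod marker such as 4C12, because photoreceptor types can have quite different lesion boundaries. Measure each from the midpoint.
3. Stain for glutamine synthetase or GFAP with PCNA, using different host species or isotypes. Score the fraction of Müller glia associated with a cluster, and the cells per cluster, to separate recruitment from progenitor expansion.
4. Keep the last slide for a repeat.

Express loss relative to the same position in controls, as the two sides differ at baseline. Average about three sections per fish, then plot clusters against local loss for each side, keeping the fish as your six paired replicates.

If both sides fall on one curve, unequal damage is enough to explain your result. If dorsal stays higher at matched rod and cone loss, responsiveness is worth pursuing. In that case, or if the damage ranges don't overlap, run a new cohort with TUNEL at 24 hours and PCNA at two, four and six days, which will also catch a delayed ventral response. Matched needle pokes in dorsal and ventral retina would then test the idea independently of where the light falls.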